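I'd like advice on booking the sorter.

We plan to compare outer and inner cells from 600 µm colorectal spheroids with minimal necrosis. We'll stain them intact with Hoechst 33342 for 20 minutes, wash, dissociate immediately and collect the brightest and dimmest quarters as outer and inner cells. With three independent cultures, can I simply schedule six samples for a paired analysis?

Your pairing depends on fluorescence reporting position. That can fail when a label has many hours to collect in an interior that favors its binding. The acid-sensitive peptide pHLIP variant 3 is an example: after 24 hours at 2 µM, such spheroids have a moderate rim, a trough and a much brighter core, probably through retention.

You, however, are giving a brief pulse of a DNA stain. The first nuclei it meets take it up, and little reaches the center in 20 minutes. This is the textbook way to obtain a steep inward decline, so your fractions will be correctly assigned.

Book the six samples, sort each culture promptly, and analyze three pairs, with bright as outer and dim as inner.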